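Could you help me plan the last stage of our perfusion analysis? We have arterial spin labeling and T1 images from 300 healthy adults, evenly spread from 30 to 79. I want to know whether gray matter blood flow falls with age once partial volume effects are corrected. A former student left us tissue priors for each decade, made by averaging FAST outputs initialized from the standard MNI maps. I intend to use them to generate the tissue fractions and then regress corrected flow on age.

Rebuild those priors before fitting the regression. Your correction uses tissue fractions to apportion flow, so segmentation errors become perfusion errors. An MNI start can skew FAST, apparently undercalling gray matter and overcalling white. Your student's decade averages are probably better than direct MNI seeding, but they retain part of that common skew.

1. Keep the five decade groups, since about sixty scans each is reasonable. Reserve some scans for manual labeling, including several from the oldest group.
2. Make the decisive change by segmenting every bias-corrected, skull-stripped T1 in its own space with all prior options off. Store the partial volume estimates. Review older brains closely, because white matter lesions mistaken for gray could contaminate the new priors.
3. Construct each decade's template by bringing gray matter to a common intensity, aligning rigidly to MNI without resizing, and averaging. Cycle through nonlinear registration and reaveraging at finer scales until successive templates' root mean square difference stops falling.
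4. Move the new tissue estimates with each participant's last transform, and average gray matter, white matter and CSF individually.
5. Register the matching priors to each T1 and segment again with `-A`, the `-a` transform and `-P`. The last flag is essential to this plan, because priors used only as a starting point may give no benefit from age matching.
6. On the reserved scans, compare this pipeline, the inherited one and prior-free FAST against the manual masks. Report signed volume differences and Dice, 2 × intersection / (automatic volume + manual volume), for each tissue. The likely gain over prior-free FAST is in gray matter, and white may show none.
7. Resample the final fractions into perfusion space, run the correction and fit your age model.

Direct support is weak at the older ages you care about, which makes those manual labels valuable. Repeating the regression with each segmentation will reveal whether the slope depends on the priors, but cannot identify which slope is correct.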